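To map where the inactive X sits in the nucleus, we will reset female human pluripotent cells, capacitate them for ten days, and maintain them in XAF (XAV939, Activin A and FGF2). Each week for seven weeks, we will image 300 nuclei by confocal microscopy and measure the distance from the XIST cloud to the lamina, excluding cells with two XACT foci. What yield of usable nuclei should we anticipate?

Colleague's review: The design takes for granted that the object being measured will survive because part of the recipe that produced it is still present. Production and upkeep can have different requirements, and when upkeep fails, later samples describe only a shrinking remnant.

Your object is the inactive X, and continued Wnt inhibition in XAF doesn't keep it intact. Expect around a quarter of cells to be eroded at three weeks, and possibly no clouds to measure by seven. An apparent movement towards the lamina could simply reflect which cells remain scorable. Your exclusion rule will also waste good nuclei early on, because some newly inactivated chromosomes still express XACT.

Please move the cells into E8 on Geltrex, in 5% oxygen, as soon as capacitation ends. Erosion at three weeks should then be around a tenth, with XIST still expressed at 50 days. This advantage is unexplained, and the late evidence is only bulk RNA from one line, so bank cells at the switch and return to them if erosion keeps climbing.

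Also add H3K27me3 immunostaining. Accept any nucleus in which that domain overlaps an XIST cloud, even with two XACT foci, and record erosion when biallelic XACT comes with the loss of both marks.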